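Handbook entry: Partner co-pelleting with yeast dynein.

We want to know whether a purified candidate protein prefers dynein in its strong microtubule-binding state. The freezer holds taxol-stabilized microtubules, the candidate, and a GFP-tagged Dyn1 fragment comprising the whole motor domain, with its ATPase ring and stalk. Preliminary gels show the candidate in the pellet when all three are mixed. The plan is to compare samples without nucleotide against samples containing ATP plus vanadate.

Dynein's affinity for microtubules depends on how its two stalk helices align. This becomes a construct problem when the stalk is cut and fused to a scaffold such as seryl-tRNA synthetase. There, Dyn1 3015–3309 adopts a weak alignment, and strong binding calls for grafting 3097–3220 onto the scaffold's helices or cross-linking 3019–3309 through K3077C/A3250C.

Our fragment has its stalk attached to its own ring. No artificial junction sets the alignment, so nucleotide controls the state. Follow the plan with the existing protein.

1. Clear each soluble protein by centrifugation, and include samples without microtubules. Aggregates would otherwise be counted as bound material.
2. Spin the candidate with microtubules alone, because direct binding would pellet it regardless of dynein. If it binds through tubulin's tails, treat the microtubules with fresh subtilisin at 1–2 mg/ml for 60–75 minutes at 37 °C. Stop the digestion and confirm that the candidate no longer binds. Dynein will still attach.
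3. Prepare one set of motor samples without nucleotide and another with ATP plus vanadate. These supply the strong and weak states, respectively.
4. Measure microtubule binding in both conditions to confirm that the motor responds. With polymerized tubulin T in excess, fit fraction bound = Bmax × T/(Kd + T), where Bmax is the plateau and Kd is the dissociation constant.
5. Titrate the motor against a fixed candidate concentration, then quantify pellets and supernatants. Include a similarly tagged kinesin motor to reveal binding to the tag.
6. Plot recruited candidate against pelleted motor. ATP plus vanadate leaves less motor on microtubules, so comparing equal inputs could suggest a preference where none exists.

Greater recruitment without nucleotide, at matched amounts of bound motor, supports a preference for the strong state.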